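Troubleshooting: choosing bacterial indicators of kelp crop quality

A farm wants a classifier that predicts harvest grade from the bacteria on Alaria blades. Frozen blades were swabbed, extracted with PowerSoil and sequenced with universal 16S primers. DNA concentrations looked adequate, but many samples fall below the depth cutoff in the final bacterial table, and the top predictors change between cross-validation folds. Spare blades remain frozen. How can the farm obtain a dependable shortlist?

Check the samples before tuning the model. Count the reads discarded as chloroplast, since swabbing ruptures host cells and bead beating can worsen the carryover. Then amplify extracts neat, at 1:10 and at 1:100. Success only after dilution indicates inhibitors, such as alginate.

If either problem appears, return to the spare blades. Shake 1.5–5 g of cut tissue, without growth zones, in sterile phosphate-buffered saline plus 1% BFR Peroxyvir detergent–enzyme cleaner (two hours, 25 °C, 180 rpm). Remove debris (300 × g, 15 minutes), then pellet bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C). Try the bead-free QIAamp Fast DNA Stool kit first. With kelp, a trace of clean DNA serves better than plenty of inhibited DNA, although it makes sequenced blanks essential.

This remedy has been checked on few seaweeds, so confirm on triplicates that bacterial depth and agreement improve. Then reprocess every sample and refit the classifier. Do not mix swab and wash profiles, because method differences could masquerade as predictors.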